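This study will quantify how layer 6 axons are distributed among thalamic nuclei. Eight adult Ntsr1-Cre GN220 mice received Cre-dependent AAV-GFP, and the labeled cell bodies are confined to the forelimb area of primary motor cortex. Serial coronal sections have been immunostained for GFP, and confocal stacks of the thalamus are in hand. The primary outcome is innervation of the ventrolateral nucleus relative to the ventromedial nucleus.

We will treat the labeled neurons as layer 6 corticothalamic cells. That identity becomes doubtful in medial prefrontal cortex, where labs variously find accumbens-projecting layer 5a cells or mainly layer 6 cells, and investigators must check their own animals. Our labeling lies in primary motor cortex, where the line's conventional pattern holds, so routine inspection of the injection sites suffices. For each nucleus, we will divide traced axon length by imaged volume. We will then calculate one ventrolateral-to-ventromedial ratio per mouse and summarize those ratios across animals.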